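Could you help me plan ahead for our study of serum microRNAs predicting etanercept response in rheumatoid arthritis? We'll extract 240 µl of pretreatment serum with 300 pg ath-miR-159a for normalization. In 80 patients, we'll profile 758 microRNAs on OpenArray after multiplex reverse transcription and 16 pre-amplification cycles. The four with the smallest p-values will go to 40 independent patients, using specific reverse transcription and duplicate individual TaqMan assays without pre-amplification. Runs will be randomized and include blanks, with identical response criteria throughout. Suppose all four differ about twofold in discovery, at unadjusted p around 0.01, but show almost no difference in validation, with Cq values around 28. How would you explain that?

The obvious reading is that the four discovery hits were chance findings. Testing 758 microRNAs gives roughly seven or eight at p below 0.01 even if none relates to response. If only a few hundred are detectable in serum, you would still expect about two to four. Choosing the smallest p-values also selects the differences most exaggerated by noise, so they should shrink towards zero in new patients.

What could undo that reading is the change of format. Multiplex reverse transcription and 16 pre-amplification cycles can favor some targets over others, so the array and individual assays may report different levels. However, you compare responders with nonresponders within each format, and a target-specific bias affects both groups and cancels from the fold change. Randomized runs make it unlikely that technical variation will track response. To erase a real twofold difference, the individual assays would have to be nearly blind to a one-cycle shift, for all four targets. That could happen near the detection limit, but a Cq of 28 with clean blanks is comfortably quantitative, and both formats use closely related TaqMan chemistry and the same spike-in. Any extra noise from pre-amplification would simply be another source of chance hits in discovery.

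Forty patients do limit what you can exclude. Assuming similarly sized response groups and the scatter implied by your discovery results, each validation estimate would have a 95% confidence interval of roughly twofold in either direction. A modest association could therefore be missed, but four real twofold effects would be unlikely all to land near zero.

The first reading holds. I would report that the candidates did not replicate and were most likely false positives selected from many tests, giving the adjusted discovery p-values and the validation confidence intervals. These data would not support using any of the four to predict etanercept response.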